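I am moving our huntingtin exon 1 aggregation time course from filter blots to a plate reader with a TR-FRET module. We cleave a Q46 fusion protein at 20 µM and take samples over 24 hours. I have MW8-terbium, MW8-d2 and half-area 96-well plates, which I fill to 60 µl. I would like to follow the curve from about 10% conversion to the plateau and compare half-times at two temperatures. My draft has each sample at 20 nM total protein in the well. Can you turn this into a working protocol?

Raise the concentration first. MW8/MW8 TR-FRET detects aggregates only above roughly 40 nM monomer equivalents, over about two log units. Your draft provides 2 nM aggregate at 10% conversion and 20 nM at most, so the whole curve would probably look blank. Picomolar detection with these antibodies requires washed electrochemiluminescence plates.

1. Set the dilution from the earliest point you need. Total protein multiplied by the smallest aggregated fraction should be several times the detection limit. Although 500 nM is a usual start, your 10% target suggests 1.5 µM final, giving 150 nM aggregate.
2. Scale the antibodies to your wells. Multiply 1 ng MW8-terbium and 10 ng MW8-d2 by the volume divided by 6 µl. For 60 µl, use 10 ng and 100 ng.
3. Titrate a plateau sample twofold from about 3 µM to about 20 nM final, alongside replicate blanks. The expected window has limited support and may differ on your reader. Your detection limit is the concentration giving the blank mean plus three standard deviations.
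4. Confirm that 150 nM to 1.5 µM responds proportionally. If signal is near blank, use more sample. If dilution raises the signal, suspect antigen excess and move down into the proportional region.
5. Resuspend each time-course sample and add 15 µl to 85 µl buffer containing albumin and Tween-20, giving 3 µM. Combine 30 µl with 30 µl antibody mix.
6. Incubate for one hour at room temperature, keeping timing identical because aggregation may continue in the well. Read at 665 and 615 nm, subtract the blank ratio from each 665/615 ratio, and find when each curve reaches half its plateau.
7. Include uncleaved fusion protein and cleaved Q16 at matching concentrations. Both should stay near blank.

If early samples cannot be kept well above your limit, switch to electrochemiluminescence and dilute much further, because unaggregated protein begins registering there at about 1–20 nM.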